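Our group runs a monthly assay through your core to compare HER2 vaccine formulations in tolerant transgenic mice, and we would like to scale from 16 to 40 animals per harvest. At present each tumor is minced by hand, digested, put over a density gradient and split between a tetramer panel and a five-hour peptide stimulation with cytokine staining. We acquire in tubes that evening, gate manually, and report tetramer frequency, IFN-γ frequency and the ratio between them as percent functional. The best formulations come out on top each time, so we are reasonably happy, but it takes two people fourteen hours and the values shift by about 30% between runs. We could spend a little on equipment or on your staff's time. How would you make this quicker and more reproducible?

I'd buy a heated eight-position dissociator, drop the gradient, and have us acquire fixed plates the next morning. Hand processing and gating are the likeliest sources of your drift.

- Digest a weighed 200 to 300 mg per tumor for about 40 minutes, in staggered batches with formulations randomized across them.
- Filter and stain directly, including CD45, a viability dye and counting beads. If lymphocytes are scarce, add CD45 magnetic enrichment.
- Stimulate in 96-well plates with 1 µg/mL peptide and brefeldin A for five hours, alongside unstimulated wells. Stain tetramers meanwhile, using frozen aliquots of peptide and single reagent lots.
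- Surface stain, fix and refrigerate, leaving cytokine staining for the morning.
- Use our time for bead-standardized acquisition and a gating template that includes CD8-low responders.
- Include frozen splenocytes from one immunized pool and a benchmark formulation every run. If the splenocytes drift too, suspect staining or stimulation. If only the tumors do, suspect digestion or tumor size.

Drop percent functional. It combines errors from two aliquots, and tetramers may miss self-reactive tumor T cells with sparse or low-affinity receptors that still respond to abundant peptide. Check once against matched blood: fewer tetramer-positive than IFN-γ-positive cells in tumor alone suggests undercounting. I'd report tetramer-positive cells per gram and background-subtracted IFN-γ frequency side by side, each relative to the benchmark, and judge function by IFN-γ intensity and TNF coproduction among responders.

Compare both workflows on six to eight split tumors first, checking that CD8 and tetramer staining survive. If the dissociator is too expensive, use a shaking incubator and two harvests of 20.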